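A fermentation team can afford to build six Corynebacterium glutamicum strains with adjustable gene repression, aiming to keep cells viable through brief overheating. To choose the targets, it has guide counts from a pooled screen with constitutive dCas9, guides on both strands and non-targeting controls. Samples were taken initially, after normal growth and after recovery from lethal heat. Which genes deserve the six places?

Most people would rank coding-strand guides alone. However, abundance before heating scales as 2^(wg), where w is relative growth rate and g is control doublings. Strong ribosomal repression makes w small, eliminating those guides. Mild template-strand repression keeps w nearer one, so survival remains measurable.

Therefore, score template-strand guides separately as partial knockdowns, using mean log2(heated/untreated) frequency ratios minus the non-targeting mean, and group genes by function. Shortlist ribosomal genes if they rise together. That rise is extrapolated from antibiotics in one species, so confirm heat protection by colony counts.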